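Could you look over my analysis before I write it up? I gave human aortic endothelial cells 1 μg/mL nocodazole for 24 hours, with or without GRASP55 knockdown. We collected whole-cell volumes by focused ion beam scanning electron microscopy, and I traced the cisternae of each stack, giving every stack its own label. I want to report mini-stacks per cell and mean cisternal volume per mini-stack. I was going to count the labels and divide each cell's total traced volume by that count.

Your labels come from cisternae traced in electron micrographs, so each already represents one stack, and your calculation is right.

Trouble arises when dispersed Golgi is counted as fluorescent spots. Two adjoining stacks then blur together, and if about half the spots are pairs, content per spot runs roughly 50% above content per stack. In that setting, people need to estimate stack numbers from spot length, at around 0.6 μm each. Your stacks have separate labels even when they adjoin, so converting lengths to counts would only add error.

Go ahead as follows.

1. Count the labels in each complete cell.
2. Add up their cisternal volumes and divide by that count.
3. Compare knockdown with control using the per-cell values, keeping track of which independent culture each came from.
4. Have a colleague retrace a few regions blind, as you would for any manual segmentation.

Reports on how commonly stacks pair are inconsistent. You can check by looking at neighboring stacks in your volumes, although the answer will not alter either measurement.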